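Any step that keeps some material and lets the rest go can change what a sample represents. I've been reading about two examples.

Marine biologists collect microbes on a sterilising filter, but many of the smallest pass through. The catch underrepresents those types, and the supposedly empty water still holds cells. Counting what passed reveals the gap.

Worm biochemists spin debris out of detergent-free extracts, and membrane-bound proteins go down with it. If a mutant holds more of a protein on membranes, the remaining liquid suggests that it has less overall. In both cases a physical property decides what gets measured. Now for my own job.

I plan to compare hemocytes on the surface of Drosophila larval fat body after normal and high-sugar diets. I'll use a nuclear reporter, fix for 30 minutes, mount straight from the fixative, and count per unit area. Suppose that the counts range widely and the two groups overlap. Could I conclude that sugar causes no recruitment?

I couldn't. My sorting property would be attachment, with a wash acting as the filter or spin, and I've left that step out. That would suit the biochemists, who want everything. I want only recruited cells, and a shifting crowd of bystanders could conceal them.

What the reading couldn't tell me is that on imaginal discs, moderate washing can expose recruitment. Controls shed more cells, probably because recruited hemocytes hold tighter, and that unequal loss is the measurement. Rough washing can empty both groups. Labs' results are mixed even for discs, so for fat body this is only a suspicion.

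I'll mount both diet groups after each of zero to five gentle 10-minute washes in PBS with 0.1% Tween-20, adding a condition known to recruit to fat body. If the idea holds, controls should settle low, perhaps by wash three or four, while that condition keeps cells. I'll then use that setting on independent samples.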